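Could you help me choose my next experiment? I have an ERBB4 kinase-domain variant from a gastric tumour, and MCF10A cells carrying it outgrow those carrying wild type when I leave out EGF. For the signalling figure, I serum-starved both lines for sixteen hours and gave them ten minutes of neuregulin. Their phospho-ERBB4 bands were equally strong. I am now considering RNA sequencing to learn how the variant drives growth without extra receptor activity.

Hold off on sequencing, because you have not yet excluded extra receptor activity. Your growth assay describes cells living for days without EGF, whereas your blot captures their first minutes with ligand. Even strongly transforming variants can look normal in that snapshot. Make your lysates from the growth conditions instead.

1. Thaw early stocks and verify expression, since wild-type ERBB4 can fade during months in EGF medium.
2. Seed your variant, wild type, vector and an activating control, S303F, at low density.
3. A day later, wash out EGF, leaving 10% serum and all other supplements. Maintain each line with and without 50 ng/mL neuregulin-1β, feeding them together.
4. Harvest after eight days and probe phospho-ERBB4, total ERBB4 and a loading control.
5. Express phospho/total relative to wild type within each condition.

If your variant repeatedly comes out higher, that and your growth result support activation. Eight days is a working choice with little evidence on the optimum, so watch S303F. Should it also resemble wild type, a negative for your variant tells you nothing.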